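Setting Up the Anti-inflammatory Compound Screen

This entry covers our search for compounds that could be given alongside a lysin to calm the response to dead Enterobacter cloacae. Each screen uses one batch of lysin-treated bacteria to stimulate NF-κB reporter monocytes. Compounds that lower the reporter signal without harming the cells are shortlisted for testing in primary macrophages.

1. Leave the stimulus unfiltered. A 0.22 µm membrane can remove its activity, possibly by catching lysin-bound aggregates, leaving nothing to inhibit.
2. Plate 100 µL with lysin neutralized, and require no growth after at least overnight culture at 37°C. Survivors could kill the monocytes, so strengthen the treatment if any appear.
3. Assay one filtered aliquot beside its unfiltered match. The effect is sparsely documented, and this checks it for our enzyme.
4. Screen against the resuspended, unfiltered batch, so that hits reflect the full bacterial stimulus.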